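A sample that hasn't been stabilised carries on reacting, whether or not I'm ready to measure it. That seems to connect two things I've been reading.

Semen stripped from Senegalese sole nearly always includes urine, which probably sets the sperm off prematurely. A few undiluted minutes reduce their motility and storage life, so the advice is to collect straight into a syringe of storage solution.

Protein-coated beads for antibody tests change more slowly. During weeks of refrigeration their signals can wander up or down, probably as the coating deteriorates. There the advice is to freeze single-use portions as soon as the beads are made.

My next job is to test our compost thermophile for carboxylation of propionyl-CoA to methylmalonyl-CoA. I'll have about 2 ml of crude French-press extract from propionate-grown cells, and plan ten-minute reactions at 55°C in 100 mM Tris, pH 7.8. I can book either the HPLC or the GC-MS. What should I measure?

Here too there's an interval between making something and securing it, during which the original can give way to its products. Methylmalonyl-CoA stands where the sperm and the coating do, with hot extract in place of urine or storage buffer. If I counted only intact thioester, I'd underestimate activity, perhaps to zero.

I can't borrow either remedy, since diluting or freezing at once would also halt the reaction I want. Hydrolysis can outrun accumulation without any downstream metabolism, so my first target should be the product's own acid, methylmalonate.

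I'll use 1 mM propionyl-CoA and 40 mM [¹³C]bicarbonate, with ATP, MgCl₂ and dithioerythritol at 5 mM each. Samples stopped at 0, 5 and 10 minutes get dried under nitrogen, then heated in 1:1 MTBSTFA and anhydrous acetonitrile for 30 minutes at 70°C. On the GC-MS, I'll look for [¹³C]methylmalonate rising above natural abundance, only when ATP and propionyl-CoA are included.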